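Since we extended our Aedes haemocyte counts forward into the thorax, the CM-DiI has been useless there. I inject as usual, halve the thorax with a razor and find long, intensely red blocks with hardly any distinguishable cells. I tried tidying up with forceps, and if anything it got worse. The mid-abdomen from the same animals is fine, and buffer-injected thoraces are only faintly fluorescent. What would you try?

I'd stop cutting the thorax before you count. Those blocks are almost certainly flight muscle, which takes up CM-DiI once damaged and hides nearby cells, so forceps just expose more of it. Don't rely on fixing or rinsing to prevent this.

Label as usual, cold-anaesthetise and mount dorsal side up, wings aside, without compressing the thorax. Gently brush off obscuring scales and take z-stacks through the intact cuticle, including the first abdominal segment. You'll miss deep cells and those under dark cuticle, so report a defined area. Then dissect the mid-abdomen as usual.

Compare a few before and after cutting, and if uncut thoraces also glow, inject more shallowly or through the abdomen.

If muscle still dominates or you need deeper cells, try fluorescent bacterial bioparticles instead, remembering that they mark only phagocytes and can shift their distribution.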